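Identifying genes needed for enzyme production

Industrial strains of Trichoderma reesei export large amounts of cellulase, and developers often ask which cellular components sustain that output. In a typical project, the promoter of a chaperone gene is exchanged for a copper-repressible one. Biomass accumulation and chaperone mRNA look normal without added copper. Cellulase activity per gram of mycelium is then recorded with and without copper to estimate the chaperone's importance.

The estimate needs the unmodified parent's cellulase output. Promoter exchange alone can partly disable a gene while biomass and mRNA appear normal, leaving copper to reveal only a remnant of its role. How commonly this happens is unclear, so test each strain.

Return the gene, with its own promoter and terminator, to the engineered fungus. Grow replicate cultures of this add-back, the engineered strain and the parent, with and without a copper dose that represses but largely preserves growth.

From parental output W, unrepressed output U and repressed output R, calculate U/W, R/U and the overall effect R/W. If copper changes parental output, first divide R by that fold change.

Examine U/W first. Only when it is confidently close to 1 is the copper comparison enough. A deficit repaired by the add-back shows that the chaperone matters even if copper changes nothing. An unrepaired deficit calls for checking both constructs and the genetic background. Verify with another transformant, and remember that complete loss could be more severe.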